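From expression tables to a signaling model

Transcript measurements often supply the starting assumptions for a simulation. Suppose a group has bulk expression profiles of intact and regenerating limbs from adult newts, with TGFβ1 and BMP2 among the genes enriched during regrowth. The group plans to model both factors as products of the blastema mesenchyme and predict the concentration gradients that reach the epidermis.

Bulk profiles pool every cell present, including blood. Nucleated newt erythrocytes express TGFβ1, BMP2 and matrix metalloproteases and crowd into blastema vessels, so enrichment can appear without mesenchymal induction. The model could thus put its sources in the wrong place.

Before fitting it, assay whole blood and, if that is positive, purified erythrocytes. Then map the transcripts by in situ hybridization, distinguishing red cells inside vessels from surrounding tissue. Base the candidate sources on that map. Results vary among laboratories, so check the blood contribution in the animals being modeled.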